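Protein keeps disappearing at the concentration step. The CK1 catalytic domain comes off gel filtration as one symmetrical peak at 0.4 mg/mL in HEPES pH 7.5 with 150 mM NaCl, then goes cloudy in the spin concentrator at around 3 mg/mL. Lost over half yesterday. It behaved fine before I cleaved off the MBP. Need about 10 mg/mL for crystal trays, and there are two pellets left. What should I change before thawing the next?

Raise the salt first. Your domain has most likely hit a solubility limit that MBP was masking, and CK1 domains are basic and often prefer higher ionic strength. Cleave and gel filter in 25 mM HEPES pH 7.5, 400 mM NaCl, 5% glycerol and 1 mM TCEP.

Three other things could contribute:

- Protein piles up at the membrane. Spin at about 2,000 g in five-minute bursts, mixing between them, and stop at the first haze.
- The empty kinase may be unstable. Add 1 mM ADP with 2 to 5 mM magnesium chloride, or a slight excess of a tight inhibitor, while it is dilute. Measure by Bradford, since these absorb UV.
- CK1 autophosphorylates unevenly in bacteria. If intact mass shows a ladder, try lambda phosphatase on an aliquot, as solubility could go either way.

Before thawing anything, clear yesterday's leftovers and compare 150, 300 and 500 mM NaCl, with and without ligand, in small concentrators. Measure soluble recovery, then use the winner on one pellet.

If it still plateaus at 4 to 5 mg/mL, set trays there, because protein near its limit often crystallises well below 10. Keep the last pellet until you've seen those drops, and revisit the construct boundaries if they all precipitate.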